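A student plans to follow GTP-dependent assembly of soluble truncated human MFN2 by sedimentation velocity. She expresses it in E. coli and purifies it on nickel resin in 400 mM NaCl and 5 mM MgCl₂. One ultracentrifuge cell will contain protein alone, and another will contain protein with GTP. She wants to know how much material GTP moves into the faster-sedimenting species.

**What will her protein-only cell actually contain?**

It will contain mostly dimers carrying nucleotide from the bacteria. MFN2 releases GDP slowly and stays paired after hydrolysis. Both cells could therefore sediment alike, wrongly suggesting that GTP does nothing.

**How should she obtain a proper starting sample?**

She should purify again with higher salt and no magnesium. Lysis, nickel washing and elution all need 1 M NaCl, and overnight dialysis needs 800 mM, at 4 °C and pH 7.5. Only the gel-filtration buffer receives 150 mM KCl and 5 mM MgCl₂. Magnesium generally secures bound nucleotide, while salt probably loosens the dimer interface. Their individual contributions are unknown, so she must change both.

**Would one slow boundary prove that the new protein is empty?**

No, because a monomer of about 50 kDa can still hold GDP. She should denature a sample and look for liberated nucleotide by ion-pair reversed-phase HPLC at 254 nm. Once that is clear, she can interpret the shift caused by added GTP.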